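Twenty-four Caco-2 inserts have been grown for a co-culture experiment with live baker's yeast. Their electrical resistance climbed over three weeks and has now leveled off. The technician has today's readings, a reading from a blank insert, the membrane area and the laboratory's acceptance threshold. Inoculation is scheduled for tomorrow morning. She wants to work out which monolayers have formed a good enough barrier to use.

Every one of these readings predates inoculation. Once live yeast are on a monolayer, they can push resistance up for some six hours regardless of junction condition, perhaps by collecting on its surface. These inserts have never met yeast, so the standard calculation holds.

Current passes through the medium, the support membrane and the cell layer in series. Their resistances add, giving R(measured) = R(blank) + R(layer), where the blank accounts for medium and membrane. Subtracting the blank therefore isolates the cells.

A larger layer offers more parallel routes for ions, so its resistance falls in inverse proportion to its area. Multiplying by area removes that dependence:

TEER = [R(measured) − R(blank)] × area, in Ω·cm².

The technician should calculate this for each insert, using readings taken at a consistent temperature, and accept those with stable values above the laboratory's threshold. The three-week climb can be read as ordinary barrier maturation. Tracer flux becomes the appropriate readout tomorrow, when the yeast go in, but today's selection can rest on resistance.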